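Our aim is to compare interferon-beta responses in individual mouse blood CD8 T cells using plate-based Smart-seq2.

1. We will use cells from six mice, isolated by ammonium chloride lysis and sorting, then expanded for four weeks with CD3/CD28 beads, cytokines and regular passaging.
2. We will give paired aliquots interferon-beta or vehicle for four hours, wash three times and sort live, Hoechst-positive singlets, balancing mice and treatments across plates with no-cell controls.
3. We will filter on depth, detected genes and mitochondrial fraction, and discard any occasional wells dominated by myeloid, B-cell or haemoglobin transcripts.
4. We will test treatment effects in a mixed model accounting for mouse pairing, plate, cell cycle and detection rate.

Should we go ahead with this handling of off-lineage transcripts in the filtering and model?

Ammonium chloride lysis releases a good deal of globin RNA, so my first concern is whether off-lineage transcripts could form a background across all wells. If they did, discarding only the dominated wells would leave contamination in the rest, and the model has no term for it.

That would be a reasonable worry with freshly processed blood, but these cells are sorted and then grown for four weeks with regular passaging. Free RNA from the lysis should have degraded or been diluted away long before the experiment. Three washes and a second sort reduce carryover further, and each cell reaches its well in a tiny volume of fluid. Could intact red cells still ride along? A Hoechst gate shows only that a droplet contains a nucleus, so in fresh blood a small reticulocyte could accompany a T cell and add its globin RNA to the well. But red cells and reticulocytes cannot divide, and after four weeks of expansion and passaging essentially none should remain. Stray B cells and myeloid cells should likewise have died or been outgrown under CD3/CD28 stimulation. A well dominated by any of these transcripts would be a rare accident, and discarding it is appropriate.

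The filter is also unlikely to remove real responders. Interferon-beta can raise individual genes associated with other lineages, but four hours should not make them dominate a CD8 cell's profile. The no-cell controls already cover contamination during plate handling.

With no plausible source of widespread off-lineage signal, the model needs no extra covariate. I would go ahead with the filtering and model as written.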